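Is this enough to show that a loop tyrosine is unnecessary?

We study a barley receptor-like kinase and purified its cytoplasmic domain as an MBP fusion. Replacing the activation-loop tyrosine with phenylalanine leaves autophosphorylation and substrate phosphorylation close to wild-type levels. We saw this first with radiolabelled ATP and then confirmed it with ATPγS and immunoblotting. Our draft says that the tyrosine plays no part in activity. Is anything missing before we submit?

Best answer: Repeat the comparison with a second tag, such as GST, and ideally with the tags removed. A conservative loop mutant can retain activity on MBP yet lose nearly all of it on GST, although wild type is active on both. MBP might be supporting a fragile protein. Your two detection methods examined one construct, so their agreement cannot exclude this.

Make wild type, mutant and a kinase-dead control with both tags side by side. Cleave part of each preparation and remove the freed tag. Assay both reactions in the linear range with equimolar kinase. Within each format, subtract the dead control's rate from the other two, then divide mutant by wild type.

Call the substitution tolerated only if activity survives throughout. Differences beyond the scatter among independent preparations mean that the effect depends on the construct. The evidence for this problem is narrow, and neither tag is known to be more faithful, so also test native-promoter rescue of a null plant if you can. Until then, write "active as an MBP fusion" and treat it as provisional.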